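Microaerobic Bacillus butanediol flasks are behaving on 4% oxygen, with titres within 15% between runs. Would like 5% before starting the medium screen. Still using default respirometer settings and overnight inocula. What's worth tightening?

I would tighten the inoculum first, then oxygen transfer and the harvest rule. Agreement within 15% is respectable for microaerobic cultures, and 5% is a more realistic target within a run, or relative to a shared control, than for raw titres between runs.

1. Replace the overnight inoculum with a two-stage preculture from single-use frozen vials. Transfer during exponential growth at a fixed OD or oxygen transfer rate (OTR), and start at an OD600 of about 0.1. Overnight Bacillus cultures vary in lysis and sporulation. Inoculate one batch of medium and divide it among replicates.
2. Dispense by weight to within 1%, and keep flask type, shaking speed and shaking diameter fixed. Under oxygen limitation, these set the balance between growth, acetoin and butanediol.
3. Check the gas each run. A drift from 4.0 to 3.8% oxygen cuts supply by 5%, so use one premixed cylinder or verify the blender output.
4. Calibrate the respirometer after temperature and gas have equilibrated, leak test it, and confirm that the software uses your actual inlet oxygen and filling volume. If it stops the flow to measure, look at the raw oxygen drop. I would shorten that phase if oxygen falls by more than about 5% of its starting value, then keep the settings fixed.
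5. Harvest at a consistent state, ideally just as glucose runs out, because butanediol is converted back to acetoin afterwards. Use the fall in respiratory quotient if available, and confirm it with a glucose assay. Chill and centrifuge promptly, and reweigh the flasks to correct for evaporation.

Before changing anything, reassay any saved supernatants from different runs in one batch. If the spread shrinks, fix the assay calibration first. Measure acetoin and all the butanediol isomer peaks too, since a steady combined total with a shifting ratio points to oxygen supply or harvest timing.

Then try three runs in triplicate. Even if they only reach 8 to 10%, start the screen, with duplicate reference flasks in every run and titres expressed relative to them.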